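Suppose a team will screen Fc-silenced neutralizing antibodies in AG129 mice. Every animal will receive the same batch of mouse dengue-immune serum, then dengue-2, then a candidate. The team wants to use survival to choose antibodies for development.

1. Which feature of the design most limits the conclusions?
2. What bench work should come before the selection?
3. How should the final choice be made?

Answer 1. Every animal receives the same serum. In this model, some antibodies fail when one mouse serum enhances infection but protect when serum from at least one human source does. A failure in this screen is therefore provisional. The species of the enhancing antibodies might matter, or the human serum might simply pose a gentler test at the dose given.

Answer 2. The team should measure neutralization and suppression of enhancement, and rank on both, since suppression is not known to be the better guide.

They begin by titrating their batch and two or three human sera on K562 cells. Ideally, all are directed against one serotype that is not the challenge serotype. Virus at MOI 0.1 spends 30–45 minutes at 37°C with serum at its most enhancing dilution, then another 30–45 minutes with the candidate in doubling dilutions from 2,000 ng/mL. The mixture goes onto K562 cells, which are washed after 2 hours and read at 48 hours. For working purposes, a pass means less than about half the serum-only infection at 1,000 ng/mL.

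Before removal, a candidate is retested at that concentration against every serum at its peak and threefold to each side, alongside a strong candidate and a nonbinding control. Any pass where the control fails saves it, and makes a screen with several equally enhancing sera worth trying. Failure throughout, while the strong candidate passes, means low priority.

Answer 3. Retained candidates need confirmation in animals. Mice can receive 25 µL of mouse dengue-1-immune or 200 µL of human dengue-4-immune serum intraperitoneally on day −1. They then receive 10^5 PFU of D2S10 on day 0 and 20 µg of antibody on day 1, both intravenously. Control groups get nonimmune serum or nonbinding antibody. The team should develop candidates that protect in both serum groups and keep those protecting in only one as fallbacks.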